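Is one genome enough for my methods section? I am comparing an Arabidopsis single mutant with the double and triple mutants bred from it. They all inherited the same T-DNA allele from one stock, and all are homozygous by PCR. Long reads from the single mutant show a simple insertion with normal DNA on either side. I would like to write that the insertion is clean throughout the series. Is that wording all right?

**Best answer:** You can say that only of the line you sequenced. PCR establishes that the insertion is present and the intact allele is gone. One homozygous stock can hold versions with and without a large adjacent rearrangement, all giving identical bands, and each cross can fix a different version. The plants may look alike until you change their growth conditions.

Get long reads from every line, using the seed generation you experimented on, and assemble each insertion locus separately. Then plot windowed depth divided by the genome-wide median for several hundred kilobases on both sides, because a duplication longer than your reads can leave normal-looking flanks. Expect about 1 for no duplication, 1.5 for a heterozygous one and 2 for a homozygous one. Split reads give the breakpoints and orientation.

If you find a variant, genotype individuals from each line and the parental stock for it, and test whether it cosegregates with your phenotype. Confirm the key genotype with an independent allele too. Meanwhile, describe unsequenced lines as "homozygous for the insertion, flanking structure undetermined".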